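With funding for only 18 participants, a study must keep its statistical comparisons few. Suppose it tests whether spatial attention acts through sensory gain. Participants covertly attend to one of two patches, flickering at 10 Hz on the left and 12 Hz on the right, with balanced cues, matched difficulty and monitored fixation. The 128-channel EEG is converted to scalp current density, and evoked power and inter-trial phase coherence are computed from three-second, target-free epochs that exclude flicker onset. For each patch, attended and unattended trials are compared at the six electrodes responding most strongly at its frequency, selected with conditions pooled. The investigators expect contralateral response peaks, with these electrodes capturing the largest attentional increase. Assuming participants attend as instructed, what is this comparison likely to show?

The expectation requires that each patch produces a separable response, that attention strengthens it, and that the increase is greatest where the response itself is greatest.

The design supports the first condition. Three-second epochs give about 0.33 Hz resolution, easily separating 10 from 12 Hz, and lateral stimuli with monitored fixation should produce contralateral posterior peaks. Selecting electrodes from pooled, balanced conditions favours neither condition.

The second could be threatened by alpha activity, which shares these frequencies and falls contralateral to attention. However, spontaneous alpha is not phase-locked to the flicker and largely averages out of evoked power. Both measures should therefore tend to rise with attention, although coherence can rise through reduced background activity as well as increased gain.

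The third condition rests only on the word "gain". If one source were multiplied by a constant, the response and its increase would share a scalp map. Flicker, however, drives several visual areas. Early cortex can dominate the response while being weakly modulated, whereas extrastriate areas can respond less but change more. For illustration, an amplitude of 10 rising by 5% adds about 10 units of power, while an amplitude of 5 rising by 40% adds 24. These sources also differ in orientation and phase, so their changes can reinforce at one electrode and cancel at another.

Nothing in the design makes the two maps coincide. Pooled selection finds the strongest overall response, and scalp current density narrows each electrode's view, making modulation elsewhere easier to miss.

The likely result is thus contralateral response peaks with a modest attentional increase in evoked power and phase coherence at the chosen electrodes, while the largest increase probably lies at least partly outside them. The comparison remains a valid local test, but with 18 participants a weak or null result there would not rule out sensory gain.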